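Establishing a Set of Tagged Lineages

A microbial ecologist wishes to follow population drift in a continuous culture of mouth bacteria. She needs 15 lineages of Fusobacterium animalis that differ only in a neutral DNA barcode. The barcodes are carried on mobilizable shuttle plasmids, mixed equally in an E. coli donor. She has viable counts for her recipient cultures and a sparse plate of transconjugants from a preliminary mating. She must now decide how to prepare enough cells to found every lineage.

Transfer into F. animalis is rare, at about 10^-8 to 10^-7 transconjugants per untreated recipient, and its frequency depends on how the recipient is handled. A brief ethanol stress can raise it roughly fourfold. Warming to 42°C, although useful in some other bacteria, should not be expected to do the same.

The washed recipient is therefore held in 12% (vol/vol) ethanol for 15 minutes and washed again. It is then pelleted with untreated donor and mated anaerobically on agar at 37°C for 18 to 20 hours before selection.

Culture size follows from the number of tags. Recovering all k with 95% probability requires approximately k × ln(20k) independent transfers. Fifteen tags thus require 86, corresponding to about 0.9 to 9 billion untreated recipients. A surplus is advisable because some colonies are siblings, and each barcode must be confirmed by genotyping.

Ethanol's mechanism is unknown, and its benefit is unverified beyond one strain. Replicate cultures should be divided among ethanol, heat and no treatment, then assessed for survival, efficiency and total yield. Heavy killing calls for a milder exposure.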